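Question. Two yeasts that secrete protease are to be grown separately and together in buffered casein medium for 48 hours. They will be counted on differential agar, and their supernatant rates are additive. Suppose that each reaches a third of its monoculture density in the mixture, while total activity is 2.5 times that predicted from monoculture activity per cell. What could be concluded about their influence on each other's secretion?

Model answer. The prediction takes a ratio measured in a dense population and applies it to a sparser one. This works only if output is proportional to numbers. When output flattens at high density, the ratio is small simply because a nearly fixed total is divided among many individuals, and using it at lower density gives an underestimate.

Here scaling predicts a third of the summed monoculture activities. The supposed result is about 83% of that sum, which two yeasts near their plateaus could supply without affecting anything but each other's growth. Mutual induction therefore cannot be concluded. Amylase from soil bacteria can saturate like this, although for these proteases it is only a suspicion.

Because saturation lets per-cell scaling manufacture an interaction from a mere decline, each yeast needs its own activity-versus-density curve. Grow each alone to final densities from below a third of its usual count up to the full count, always with the same starting casein and 48-hour harvest. Compare saturating and proportional fits. Add the fitted activities at the mixture's densities to obtain P, and retain the monoculture sum S as a benchmark. Report P − S as the population effect, and observed activity minus P as the apparent change in secretion, each with fitting and counting errors.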